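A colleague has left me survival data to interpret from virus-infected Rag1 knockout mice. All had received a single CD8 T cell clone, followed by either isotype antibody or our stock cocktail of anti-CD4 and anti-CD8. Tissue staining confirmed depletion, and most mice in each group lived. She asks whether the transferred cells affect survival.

A quick reading of double depletion can overlook harm from losing just one subset, although only some models show this and it takes single depletions to check. That requires two subsets to begin with. These hosts make no mature T cells and received only a CD8 clone, so the cocktail already amounts to a single depletion.

I will run the ordinary two-group log-rank test and see whether the confidence interval for the survival difference excludes a meaningful effect. Before calling the clone dispensable, I will also ask for weight recovery and late viral loads.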